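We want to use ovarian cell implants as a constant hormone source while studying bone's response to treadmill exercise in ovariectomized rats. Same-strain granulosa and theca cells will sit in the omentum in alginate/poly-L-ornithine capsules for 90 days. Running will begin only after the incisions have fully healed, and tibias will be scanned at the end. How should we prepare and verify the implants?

People will worry about running disrupting the surgical repair, but you are waiting for healing. The less obvious issue is that your constant background depends on a biomaterial staying unchanged for months. If it shifts, a living implant can deliver a shrinking dose with no outward sign. You might then describe an exercise response under full estrogen replacement when the last month was partly deficient.

With ordinary calcium gelling, these capsules can give progressively less estradiol from roughly day 40-60. Progesterone stays flat, FSH and LH stay suppressed and the cells remain mostly viable, so none of those verifies the dose. The gel is the first suspect, possibly through calcification. Experience is mixed across labs, so find out in your own animals.

Consider gelling with strontium chloride, piloting the concentration for integrity, viability and secretion. It can keep estradiol steady without visible calcification, but support is limited, so retain an otherwise identical calcium group. Strontium itself affects bone, which makes empty-capsule controls with the matching crosslinker essential. Include ovary-intact rats too, and measure estradiol in runners and sedentary animals every week through day 90 before calling the source constant.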